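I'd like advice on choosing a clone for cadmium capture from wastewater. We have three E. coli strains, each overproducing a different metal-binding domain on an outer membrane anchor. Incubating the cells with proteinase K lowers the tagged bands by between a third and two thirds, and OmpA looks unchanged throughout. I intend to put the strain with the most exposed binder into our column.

Hold off on ranking them, because the biggest drop might belong to the leakiest strain. In a stressed envelope, protease can destroy something like half of a soluble periplasmic protein while barely touching OmpA.

Blot for SurA in each clone's own digested and mock samples, since damage depends on the construct. Compare the percentage of binder lost with the percentage of SurA lost. Count a clone as displaying only when binder loss exceeds SurA loss by clearly more than replicate scatter. Before packing the column, verify those candidates by immunofluorescence without permeabilization.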